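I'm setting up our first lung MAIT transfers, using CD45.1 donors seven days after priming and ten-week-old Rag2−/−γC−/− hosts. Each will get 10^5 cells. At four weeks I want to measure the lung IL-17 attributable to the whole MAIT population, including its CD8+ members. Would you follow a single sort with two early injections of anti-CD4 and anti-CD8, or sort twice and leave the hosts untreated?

The choice turns on how much permanent harm a passing treatment does to wanted cells that bear its target. You can't read that from a staining profile when the population still has its expansion ahead of it, because being targeted early doesn't necessarily mean being absent later.

If you assume your CD8+ MAIT cells are doomed, you'll choose the second sort, lose scarce cells in the instrument, and still have nothing to restrain any conventional T cells that slip through. Even a fraction of a percent can grow substantially in these hosts, and their IL-17 would be assigned to MAIT cells.

I'd sort once and treat. That short course clears conventional T cells but barely alters eventual lung MAIT frequency, and the CD4+, CD8+ and double-negative subsets stay in broadly their usual balance. We don't know why. Give 0.1 mg of each antibody intraperitoneally on day 2, repeat on day 5 or 6, and stop. As these are your first transfers, pilot them beside untreated recipients, checking tetramer-negative T cells, absolute MAIT counts and all three subsets.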